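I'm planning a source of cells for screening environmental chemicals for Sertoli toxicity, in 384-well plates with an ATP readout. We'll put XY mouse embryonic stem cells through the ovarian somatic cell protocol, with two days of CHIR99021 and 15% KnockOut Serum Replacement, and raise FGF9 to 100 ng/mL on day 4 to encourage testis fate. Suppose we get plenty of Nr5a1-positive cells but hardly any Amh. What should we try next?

Your plan pushes towards one fate late, having stimulated a pathway of the competing fate early. Changing the medium removes a drug, but it may not undo what the drug began, so pushing harder the other way can achieve little. CHIR99021 activates WNT, which favours the ovary, and its influence is suspected of lasting into the later stages. The outcome you describe would mean that gonadal induction had worked, but most likely in the ovarian direction. An ATP readout wouldn't warn you, and you could rank a whole library against the wrong cell type.

I wouldn't try still more FGF9, since the high dose is no substitute for blocking WNT. Nor would I cut CHIR99021, which drives Nr5a1 induction, or inhibit BMP on the strength of its pro-ovarian action in embryos. Functional Sertoli-like cells develop with BMP4 present.

Instead, make your day 4 medium with 20 μM IWR1, 20 ng/mL BMP4 and FGF9 back at 2 ng/mL. Your 15% serum replacement works, although 10% is reported to be better. Around day 8, collect Nr5a1-high, Sox9-high, PDGFRα-negative cells. Because Pax8-positive supporting-like cells also express Sox9, stain a sample for AMH and PAX8 before filling the screening plates.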